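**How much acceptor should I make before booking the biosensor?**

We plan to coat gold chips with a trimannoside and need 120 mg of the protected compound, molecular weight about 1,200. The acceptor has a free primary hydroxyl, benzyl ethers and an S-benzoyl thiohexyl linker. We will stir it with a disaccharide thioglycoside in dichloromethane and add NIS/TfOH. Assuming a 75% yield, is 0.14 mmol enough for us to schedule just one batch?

**Best answer**

Your arithmetic assumes that a reagent chosen to attack one sulfur atom will ignore another in the same flask. When a reagent meets two related groups at once, the one meant as a bystander may consume it or be damaged, even if it looks much less reactive.

Here the target is the thioglycoside and the bystander is the thiobenzoate. With an S-acetyl linker, adding NIS/TfOH or p-TolSCl/AgOTf to premixed partners can give almost no product, probably because the promoter attacks the thioester too. For S-benzoyl that is only a suspicion, but if it holds, your batch will fall far short and the chips will have nothing to carry.

Don't count on the thioester being a spectator. Run a pilot in which the promoter is spent before the acceptor arrives. Cool the donor alone over sieves to −78 °C, add 3 equivalents of AgOTf and then 1.0 of p-TolSCl, and confirm by TLC that the donor is gone. Add 0.9 equivalent of acceptor and warm to −20 °C over an hour. This order can give about 70% with S-acetyl, but budget 50% for your pair, which means 0.20 mmol of acceptor plus pilot material. Confirm the product mass and intact thioester, then recalculate from the isolated yield before you book.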